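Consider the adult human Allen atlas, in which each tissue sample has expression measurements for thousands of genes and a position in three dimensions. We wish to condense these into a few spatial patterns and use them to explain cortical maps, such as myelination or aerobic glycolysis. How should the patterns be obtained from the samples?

Dissection gives sample i an expression vector xᵢ and a position yᵢ. For a chosen fitting set S, form

C = Σ (xᵢ − x̄)(yᵢ − ȳ)ᵀ,

with the sum and means taken over S. Partial least squares takes its first gene weights w from the leading left singular vector of C, and obtains later components after removing what earlier ones captured. A sample's first score is tᵢ = (xᵢ − x̄)ᵀw.

Since w depends on S, so does every cortical score. Selecting cortex and then fitting is therefore a different operation from fitting and then selecting cortex.

Which order is better is an empirical matter. In this atlas, selecting first, though natural, gives gradients that explain less of cortical myelination, aerobic glycolysis and the first principal component of expression. Extra samples and stronger tissue contrasts may steady the weights, though that is only one possible explanation.

Hence let S contain all structures. Extract three components, score every sample, and then interpolate only the cortical scores onto the surface. Average scores and targets in common parcels, and regress each target on all three gradients at once.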